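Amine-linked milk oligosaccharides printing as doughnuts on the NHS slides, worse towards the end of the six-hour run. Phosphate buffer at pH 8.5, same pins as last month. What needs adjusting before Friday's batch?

Adjust the humidity first. Doughnuts usually mean that the drops are drying too quickly, carrying material to the rim before it couples. Aim for about 55 to 65% relative humidity, and log it beside the slides throughout the run, since the enclosure can warm and dry out over six hours. Don't go much higher while printing, because spots spread and the NHS esters hydrolyse faster.

Evaporation from the source plate is the next suspect, as it concentrates both sugar and phosphate and makes later spots dry unevenly. Keep waiting plates sealed, use fresh aliquots, and split Friday's batch into runs of about two hours. Bring out only the slides needed for each run, warming them before opening the packet, which also limits loss of surface reactivity.

If rings persist, try 0.005% Tween 20 in the print buffer to even out wetting, checking that the larger spots don't merge. Keep the pH at 8.5 and avoid Tris or other primary amines. The pins are less likely to be responsible, but salt can build up during a run, so clean them beforehand and refresh the wash bath between runs. If the same pins always give hollow centres, inspect their tips and soften the contact.

Before Friday, print leftover and fresh solutions side by side on a fresh slide, with and without Tween, at your usual humidity and then at 60%. Improvement across the board points to drying, while rings only from the leftovers point to the source plate. If everything looks good, suspect chamber drift or slide exposure, both of which shorter runs address. Judge this with a fluorescent amine or lectin stain after washing, because a salt ring can sit over evenly coupled glycan. If everything still rings, try another slide lot.

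After printing, give the slides an hour at about 75% humidity, in a closed box over saturated NaCl, before blocking. This rehydrates the spots and helps their centres couple.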